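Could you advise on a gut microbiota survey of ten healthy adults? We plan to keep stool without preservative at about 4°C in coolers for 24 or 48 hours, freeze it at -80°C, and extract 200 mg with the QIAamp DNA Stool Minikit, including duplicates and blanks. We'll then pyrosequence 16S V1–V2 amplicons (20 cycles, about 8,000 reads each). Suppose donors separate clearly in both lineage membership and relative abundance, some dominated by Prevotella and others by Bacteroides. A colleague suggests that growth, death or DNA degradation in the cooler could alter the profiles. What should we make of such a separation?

Let's start with what differs between two tubes besides the donor. One may have spent an extra day in the cooler, and each holds different organisms. Even identical storage needn't cancel out, because a Prevotella-rich stool could respond differently from a Bacteroides-rich one. So we need the size of the effect.

Donors dominated by one or the other commonly differ in the ratio of these genera by a hundredfold or more. To create that by growth, we would need roughly seven doublings of one relative to the other. These are anaerobes adapted to 37°C, and at 4°C they barely divide. Some will die, but PCR counts DNA from dead cells too. We would need nearly all of one group's DNA to disappear in some donors only, whereas breakdown in the cold is slow. Modest shifts are plausible, but they would hardly give each person a distinctive set of lineages.

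We can ask the same about extraction. Without bead beating, this kit tends to under-recover tough Gram-positive cells, which can inflate the shares of both Prevotella and Bacteroides. Both lyse readily, however, so that bias won't decide which of the two prevails.

With duplicates agreeing and blanks clean, we should read the separation as real differences between the donors' faecal communities, in both membership and abundance. The exact percentages depend on the extraction and primers, but a day or two at 4°C is very unlikely to explain the pattern, and we can keep the storage plan.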